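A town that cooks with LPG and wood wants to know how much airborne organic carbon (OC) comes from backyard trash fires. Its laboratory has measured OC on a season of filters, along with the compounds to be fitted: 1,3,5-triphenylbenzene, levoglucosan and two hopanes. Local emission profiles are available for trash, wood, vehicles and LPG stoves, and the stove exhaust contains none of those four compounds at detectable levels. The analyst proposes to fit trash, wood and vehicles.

Each source j deposits OC in an amount S_j, carrying F_ij units of marker i per unit of OC. If the markers survive transport, their concentrations add:

C_i = Σ_j F_ij S_j.

Leaving out gas therefore strands an amount F_i,gas × S_gas of each marker. Another source can cover it only by gaining roughly

ΔS = S_gas × F_i,gas/F_i,source.

When PAHs are fitted, that ratio can be large. A tiny gas contribution can then inflate trash burning, since triphenylbezene supplies just one equation among many.

In this town, however, F_i,gas is effectively zero for all four fitted compounds. Nothing is stranded, ΔS vanishes, and the analyst's three-source fit is appropriate.

Obtain the contributions by minimizing Σ_i (C_i − Σ_j F_ij S_j)²/V_i, where V_i combines ambient and profile variances. Check residuals and collinearity, vary the trash and wood profiles individually, and report S_trash divided by measured OC with its range. The small amount of LPG carbon simply stays in the unapportioned remainder.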